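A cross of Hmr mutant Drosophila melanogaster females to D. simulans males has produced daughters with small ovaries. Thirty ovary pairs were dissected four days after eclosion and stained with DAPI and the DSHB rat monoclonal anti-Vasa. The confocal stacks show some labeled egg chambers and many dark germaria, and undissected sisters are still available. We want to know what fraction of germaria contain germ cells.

A germarium scores positive only if it contains germ cells and those cells make a protein that the antibody binds. If m is the fraction of occupied germaria that the stain misses, then:

apparent occupancy = true occupancy × (1 − m).

Counting stained germaria assumes that m is near zero. However, this monoclonal binds melanogaster Vasa and not simulans Vasa, and hybrids can show only the simulans protein from the germarium through stage 3. Thus m may approach one. Older chambers still stain because melanogaster Vasa appears later. With m unknown, the existing counts cannot give true occupancy, and the remedy is to change the antibody.

1. Obtain an anti-Vasa that stains germaria of both parental species in your hands. For a rabbit polyclonal, try 1:500 after 30 minutes in 3.7% formaldehyde.
2. Co-stain the sisters' ovaries with it and the monoclonal. Set exposure on hybrid germaria, since simulans Vasa may be severalfold scarcer.
3. Count germaria positive with the cross-reactive antibody, P, and those among them negative with the monoclonal, N. Estimate m as N/P.
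4. Verify empty germaria without relying on Vasa. Traffic jam marks somatic cells, and alpha-spectrin shows round spectrosomes in stem cells and cystoblasts and branched fusomes in cysts. A stem cell needs both a spectrosome and a niche position.
5. Divide occupied germaria by all germaria scored, and state the antibody and how ovaries were chosen. Describe the original negatives only as lacking detectable melanogaster Vasa.

True occupancy may still be low, because these hybrids really do lose many germ cells. Evidence for the delay is qualitative and narrow, and its cause is unknown, so let step 3 establish how much it matters for your strains and conditions.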